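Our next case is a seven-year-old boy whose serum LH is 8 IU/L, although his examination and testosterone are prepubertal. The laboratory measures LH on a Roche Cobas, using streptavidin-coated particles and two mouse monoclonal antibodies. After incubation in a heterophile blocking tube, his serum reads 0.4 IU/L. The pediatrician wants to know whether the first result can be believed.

The usual approach is to block, remeasure, and take a large fall as evidence of interference. Its flaw is the assumption that the blocker does nothing to the assay itself. That can fail with Beckman Access and DxI LH, where most sera barely change but some rise 2- to 40-fold. The suspected cause is an interaction between the blocker's mouse antibodies and the goat anti-mouse complexes on those particles.

Now look at our boy's assay. It is the Roche method, which captures through streptavidin and has no such anti-mouse layer. Blocking ordinarily leaves its LH results almost unchanged. We can go ahead in the normal way.

First, confirm that the treated and untreated aliquots came from the same specimen and that the volume and incubation followed the tube's instructions.

Second, check the routine controls. Interference-free sera should read about the same before and after treatment.

Third, divide the treated value by the untreated one. Here, 0.4 divided by 8 is 0.05, which is a fall of 95%.

Fourth, compare that change with analytical noise, using about 2.8 times the coefficient of variation from replicates. Even if that coefficient were 10%, the limit would be only 28%. His fall is far beyond it.

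Fifth, ask whether the finding makes sense. Heterophile antibodies can bridge the two mouse antibodies and produce signal without LH. Blocking prevents the bridging, and the lower value fits this child much better.

So tell the pediatrician that the original result was very probably raised by antibody interference and should not support a diagnosis of early puberty. Record the interference in his notes, because it may affect other immunoassays. As always, blocking may be incomplete, so obtain LH by another method if an exact concentration is needed. The ordinary reading of this blocking test is the right one.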